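A cell biologist would naturally trust a low-passage hamster mutant to lack the surface sugars it is supposed to lack. Yet sugar-making cells can overrun such a stock within weeks, spoiling it as a negative control. Where they come from is unknown.

I also read that silencing a bacterial gene needed for feeding can restrain growth less when started at inoculation than when started later, possibly because weakly silenced cells get ahead. I can't claim one mechanism, but both suggest that a culture's membership shifts while one waits.

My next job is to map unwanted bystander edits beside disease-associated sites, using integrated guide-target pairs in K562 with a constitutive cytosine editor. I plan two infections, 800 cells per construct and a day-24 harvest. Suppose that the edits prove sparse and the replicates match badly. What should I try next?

I too would be reading a population long after giving it something potentially costly, which lets the least affected members multiply. Low-activity cells would be my sugar makers or poorly silenced bacteria, making guides look cleaner than they are. Waiting longer could worsen that, and more cells wouldn't prevent it. Subcloning rescues the hamster line, but would dismantle my pool.

I should try earlier harvests. Editing and agreement can deteriorate from about week three in these screens, perhaps from toxicity. I'll target days 10, 14 and 17, and sample days 3, 6, 21 and 27 to locate the plateau. Then I'll sum reads over the stable days within each infection, rechecking agreement before merging.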